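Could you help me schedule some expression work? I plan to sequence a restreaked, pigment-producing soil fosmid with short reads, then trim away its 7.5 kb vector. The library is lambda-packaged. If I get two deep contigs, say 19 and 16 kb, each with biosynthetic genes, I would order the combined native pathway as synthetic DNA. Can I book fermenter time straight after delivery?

Your schedule depends on everything in one clone being one unit. Things that merge unnoticed get undercounted, and the surviving unit looks too rich. Neuroscientists face this counting problem when clustering neural responses yields too few encoded variables, probably partly because similar clusters fuse. Your clone could likewise hold two fragments, and you would pay to reconstruct a "native" pathway drawn from different organisms.

Specifically, ligation can produce a circle with two inserts and two whole vector copies. Short reads collapse the copies, and trimming removes the clue. Your 35 kb sounds normal, but adding two backbones gives 50 kb, which lambda still accepts.

Put long-read sequencing before the order. Assemble with vector retained, and require reads across each entire backbone. If the contigs join without vector, proceed. If vector separates them, subclone each insert and test for pigment, since either could be responsible. Book the fermenter once you know which genes you need.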